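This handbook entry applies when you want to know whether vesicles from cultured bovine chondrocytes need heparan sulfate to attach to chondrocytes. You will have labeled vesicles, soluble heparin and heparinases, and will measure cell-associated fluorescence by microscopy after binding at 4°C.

1. Don't predict digestion from heparin blocking. Heparin partly blocks cold attachment of uninfected Hs27 fibroblasts' vesicles to Hs27 cells, yet digesting either surface's heparan sulfate roughly doubles it.
2. Check the direction in chondrocytes, because results vary among labs and systems. Give paired mock-treated and heparinase-treated cultures equal vesicle doses at 4°C, with repeats.
3. Immunostain to confirm digestion.
4. Use identical, unsaturated settings that accommodate a several-fold rise or a fall, because saturation understates increases.
5. Assign heparan sulfate's role from the digestion result.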